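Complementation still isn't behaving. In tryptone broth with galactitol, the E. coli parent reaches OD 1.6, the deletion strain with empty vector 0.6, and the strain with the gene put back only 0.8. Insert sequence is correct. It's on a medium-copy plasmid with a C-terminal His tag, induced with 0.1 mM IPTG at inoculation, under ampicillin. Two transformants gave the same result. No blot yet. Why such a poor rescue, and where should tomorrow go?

My first bet is that the deletion is polar. The gat genes share an operon, so replacing one won't restore lost expression downstream, especially if a cassette remains. Next come the His tag impairing function, the wrong expression level (particularly too much of a membrane component), and plasmid loss as ampicillin is degraded. Tryptone alone probably explains the 0.6, so you have about 20% rescue.

Tomorrow, run the complemented strain at 0, 0.01, 0.1 and 0.5 mM IPTG, with and without galactitol, alongside the parent and deletion carrying empty vector. Wash the inocula and use carbenicillin at 100 µg/ml. At the end, plate with and without antibiotic to check retention, and save pellets for an anti-His blot of soluble and insoluble fractions. Better rescue with less IPTG means overexpression, while better rescue with more means too little protein.

Meanwhile, check the deletion junctions and order primers for an untagged version. If galactitol makes the mutant grow worse than tryptone alone, even with the plasmid, a toxic phosphorylated intermediate is probably still accumulating.

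If neither titration nor removing the tag helps, supply the gene with its downstream neighbours. Rescue then points to polarity, and the lasting fix is to remove the cassette or remake the deletion in frame.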